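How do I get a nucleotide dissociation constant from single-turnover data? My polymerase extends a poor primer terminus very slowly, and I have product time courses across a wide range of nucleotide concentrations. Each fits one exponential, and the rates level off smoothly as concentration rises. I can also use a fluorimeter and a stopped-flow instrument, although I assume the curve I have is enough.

A rate curve reflects every step that responds to nucleotide concentration, including any that follow filling of the active site. Its midpoint, K½, can therefore exceed the net Kd by severalfold to about an order of magnitude, even when release is fast and the hyperbola looks perfect. You need a separate measurement of binding.

1. Put a fluorescent reporter on the fingers domain and verify activity and fidelity. Check for a signal, since incorrect incoming nucleotides often give none.

2. Prevent incorporation with a dideoxy primer, using more DNA than enzyme. Nonhydrolyzable nucleotides may mimic the substrate badly.

3. Titrate at equilibrium from far below K½, correct for dilution and inner-filter absorption, and fit the net Kd. Comparing this value with K½ is the most important test.

4. Record stopped-flow traces from tens of micromolar to several millimolar nucleotide, N, at fixed free magnesium. Fit kobs = kclose[N]/(Kground + [N]) + kopen to obtain the closing rate, ground-state Kd and opening rate.

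5. Measure release by mixing the bound complex with excess unlabelled enzyme on extendable DNA. The rate should match kopen, and Kground/(1 + kclose/kopen) should match your titration.

6. Repeat the stopped-flow series to completion with a 3′-OH primer, and collect quench data under identical conditions. This tests whether the dideoxy end distorts binding.

7. Fit all raw traces together by numerical integration, sharing constants between primers only where justified. Extra equilibrated conformations cannot explain a persistent gap, so try a branch in which a second, weakly bound nucleotide accelerates chemistry. Inspect confidence contours for every parameter.

8. Calculate the fraction of product made through that branch at each concentration. It may matter mainly above cellular levels.

Report ground-state Kd, net Kd and K½ separately, naming the primer. The second site is a fitting inference from one enzyme and mismatch, so let your own data decide. If you stop at the quench curve, call its midpoint Km.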